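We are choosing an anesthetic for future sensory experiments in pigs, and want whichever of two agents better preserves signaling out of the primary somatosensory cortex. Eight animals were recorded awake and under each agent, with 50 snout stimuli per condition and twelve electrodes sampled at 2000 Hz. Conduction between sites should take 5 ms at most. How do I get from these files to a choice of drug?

Each stimulus sends a volley into the primary cortex, which passes activity onward while your electrodes also pick up unrelated background activity. At 2000 Hz, that 5 ms journey spans ten samples, so a twelve-channel model needs 1,440 changing coefficients. A General Linear Kalman Filter fitted jointly across stimuli with customary constants can fill these with noise, concealing the source and distorting your drug comparison. Fit statistics won't warn you.

Instead, give each epoch its own fit, at order ten with both adaptation constants at 0.02. Convert the coefficients to squared partial directed coherence, normalized by receiver, and average over epochs and your band within each pig and condition. Then total the primary site's outgoing values.

Confirm that this site beats the runner-up in awake animals, with a 95% bootstrap interval across pigs above zero. Then favor the agent that keeps peak outflow closest to each pig's awake value. Use a generous search window, because these estimates lag. The settings have little validation, so see whether adjacent orders and constants favor the same drug.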